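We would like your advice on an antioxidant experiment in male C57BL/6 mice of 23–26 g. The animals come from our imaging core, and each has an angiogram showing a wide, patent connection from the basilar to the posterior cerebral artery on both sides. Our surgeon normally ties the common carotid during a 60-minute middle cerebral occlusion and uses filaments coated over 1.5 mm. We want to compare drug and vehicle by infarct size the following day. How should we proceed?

Most people would start with the familiar carotid tie, and for your animals that is the right choice. It becomes a hazard when the basilar link is missing, as it often is in C57BL/6 mice. The tie then deprives the hippocampus and thalamus of blood and can enlarge the infarct about twofold. Avoiding that takes an open carotid, a temporary pterygopalatine ligature, and a short coating. Your angiograms show the link in every mouse, so your surgeon has no need to switch.

Randomize the mice and conceal the treatment. Record baseline Doppler flow, tie the common carotid, and feed in your usual short-coated filament until the signal drops sharply. Remove both filament and tie at 60 minutes, and verify that flow returns. The next day, express each lesion as 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume, and compare the groups.

Experience with posterior infarcts is uneven across laboratories, so check the hippocampus and thalamus on your first few brains as ordinary quality control.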